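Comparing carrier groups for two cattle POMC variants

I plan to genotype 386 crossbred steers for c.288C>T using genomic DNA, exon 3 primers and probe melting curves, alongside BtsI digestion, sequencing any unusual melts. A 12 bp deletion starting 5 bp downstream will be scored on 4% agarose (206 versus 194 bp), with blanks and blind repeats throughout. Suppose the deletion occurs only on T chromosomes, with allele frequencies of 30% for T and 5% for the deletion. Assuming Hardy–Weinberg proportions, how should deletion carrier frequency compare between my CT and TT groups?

Let's put three haplotypes on the board: C at 70%, intact T at 25%, and deleted T at 5%. One T chromosome in six therefore carries the deletion. A CT steer has one chance of carrying it, while a TT steer has two, giving 1 minus (5/6) squared, or 11/36.

Now we ask whether the deletion affects which group an animal enters. It lies close enough to fall under the melting probe, so a deleted T chromosome could melt abnormally or resemble C. That error would not cancel between groups, because it selectively moves carriers. If every deleted T were read as C, our TT group would contain no carriers and some would appear among the CC animals.

Would that get past this design? We sequence unusual melts, and we have BtsI digestion as a second reading. Its six-base recognition sequence, GCAGTG or CACTGC on the opposite strand, ends within two bases of the T in either orientation, short of the deletion. The enzyme cuts just outside that site without needing a particular sequence there. We also score the deletion separately, and 206 versus 194 bp is resolvable on 4% agarose. A misleading melt should therefore appear as a disagreement between assays, which we can settle by sequencing. Substantial undetected misclassification is unlikely.

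So we expect deletion carriers to make up about 16.7% of CT steers and 30.6% of TT steers, roughly 1.8 times as frequent in TT. Among 386 animals, that means about 27 carriers in 162 CT steers and 11 in 35 TT steers, including perhaps one deletion homozygote, with none among the 189 CC steers. The small TT group will make the observed ratio noisy, but the expected difference follows simply from having two T chromosomes, each with the same chance of carrying the deletion.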